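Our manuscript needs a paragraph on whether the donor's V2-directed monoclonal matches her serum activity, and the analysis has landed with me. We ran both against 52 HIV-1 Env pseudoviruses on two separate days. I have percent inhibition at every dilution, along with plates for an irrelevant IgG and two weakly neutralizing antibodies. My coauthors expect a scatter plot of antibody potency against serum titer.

Some antibodies neutralize only a fraction of a virus population, however much is added. When that fraction is under half, no IC50 exists, and the usual plot makes real activity look like a gap that another specificity must fill.

So I need fits with a free top: y = T/[1 + (m/c)^h], for concentration c, midpoint m and slope h. Should several tops sit around 50% or lower, my antibody axis becomes absolute IC20 throughout, calculated as m × [20/(T − 20)]^(1/h). I will accept a value only if T is above 20 and both runs reach 20% dose-dependently.

The control plates decide whether this is legitimate. The IgG must give no IC20, and the weak antibodies must remain narrow. Noisy crossings mean a higher cutoff.

Next I will compare positive calls and compute Spearman's correlation with serum ID50, giving resistant viruses the same weakest rank. Good overlap and a strong negative coefficient support a match despite poor IC50 breadth. My paragraph must add that an antibody stalling below 50% cannot itself generate the serum ID50.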